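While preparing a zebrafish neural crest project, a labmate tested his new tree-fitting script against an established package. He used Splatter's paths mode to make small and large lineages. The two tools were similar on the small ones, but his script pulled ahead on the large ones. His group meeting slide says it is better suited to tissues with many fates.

His script may simply tolerate folded trees. Larger Splatter lineages more often place unrelated segments together, which can derail one tool while sparing its rival.

We asked him to count neighbour connections between branches that never meet in the true tree, as a percentage of all connections, both before and after embedding. That check is only a heuristic, so he should also look for folds by eye. He should then rescore using only tree sizes with little folding and repeat the whole exercise in PROSSTT. The slide stands if his lead survives both.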